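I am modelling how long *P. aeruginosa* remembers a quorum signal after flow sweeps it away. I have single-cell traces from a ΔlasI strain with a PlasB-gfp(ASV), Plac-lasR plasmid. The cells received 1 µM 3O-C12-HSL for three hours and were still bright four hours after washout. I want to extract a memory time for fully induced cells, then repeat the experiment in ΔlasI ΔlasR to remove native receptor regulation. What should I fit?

Fluorescence reflects GFP accumulated over many hours, and even the ASV variant can have a half-life near six hours in this organism. Lingering brightness therefore need not mean continued transcription.

Transfer induced cells to nutrient-free, signal-free buffer and fit F(t) = A·exp(−kt) + background. Obtain the growth rate µ from your movies. Using background-subtracted intensity per unit area, estimate production as dF/dt + (k + µ)F. Fit your memory time to the fall in production, allowing for GFP maturation and signal clearance. Extend induction to at least six hours and follow washout overnight.

You also need to establish what fully induced means, since 1 µM is sometimes below saturation. Test solvent and log-spaced concentrations from 1 nM to 10 µM or beyond, locate the plateau, and fill in around the midpoint.

Stay with the lasR-intact host until the double mutant shows induction over solvent in a six-hour test. Plac-lasR may provide no detectable activity, leaving no response to remember. These behaviors are not consistent across labs, so put only locally measured values into the model.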